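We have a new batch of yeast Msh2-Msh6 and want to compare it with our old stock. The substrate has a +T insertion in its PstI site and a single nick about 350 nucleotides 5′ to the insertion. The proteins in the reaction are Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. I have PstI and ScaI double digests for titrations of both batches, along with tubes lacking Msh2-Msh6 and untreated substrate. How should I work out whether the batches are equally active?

Subtract your tubes lacking Msh2-Msh6 and compare the titrations in the usual way.

That blank becomes misleading when an endonuclease such as Mlh1-Pms1 nicks close to the insertion. PstI can nick the insertion-free strand of unrepaired DNA, so the two cuts yield fragments without synthesis, and a control missing only polymerase is needed. Your mixture contains no Mlh1-Pms1, and the starting nick is far too distant to complete such a break.

The blank can also run high with polymerase δ, whose strand displacement may increase without Msh2-Msh6. That calls for testing Msh2-Msh6(F337A) instead. You use polymerase ε, which does not displace strands, so your existing controls are suitable.

1. Check that the untreated substrate runs as full-length linear DNA after the double digest. Appreciable fragments would suggest a substrate problem, such as contaminating homoduplex.
2. Using an unsaturated image, measure both product fragments and the full-length linear band in each lane, correcting for local gel background.
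3. Add the two fragment intensities and calculate percent cleaved as 100 × fragments / (fragments + full-length linear DNA).
4. Subtract the percentage for the tube without Msh2-Msh6 from the same run. This accounts for sites restored after nonspecific Exo1 excision and gap filling.
5. Plot corrected repair against Msh2-Msh6 concentration for each batch, making sure both stocks were quantified by the same method.
6. Fit the rising, roughly linear part of each curve, and divide the new batch's slope by the old one's. Avoid the plateau, where another component may limit repair and conceal a weaker preparation.
7. Report that ratio with its variation across independent repeats, together with the raw percentages.

If the ratio is close to one and its uncertainty falls within your normal tolerance for this assay, use the new batch at the same concentration.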